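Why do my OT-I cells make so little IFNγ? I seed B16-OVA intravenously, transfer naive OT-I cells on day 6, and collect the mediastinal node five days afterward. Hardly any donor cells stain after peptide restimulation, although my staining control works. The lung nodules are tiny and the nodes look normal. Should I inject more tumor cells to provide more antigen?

Best answer: Check recognition before raising the dose. Tiny established nodules can supply ample antigen while producing few effectors, and this needs neither continued growth nor nodal invasion.

Harvest extra mice 24 hours after transfer and compare donor CD69 with tumor-free recipients. Baseline CD69 suggests ignorance. Raised CD69, followed by dye dilution but little IFNγ, suggests incomplete differentiation. Verify that nodes are clear by tumor-transcript qPCR at transfer and harvest. Include a day 1 transfer purely as a positive control, since its strong response probably comes from the injection. Other labs' experience is mixed, so test this yourself.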